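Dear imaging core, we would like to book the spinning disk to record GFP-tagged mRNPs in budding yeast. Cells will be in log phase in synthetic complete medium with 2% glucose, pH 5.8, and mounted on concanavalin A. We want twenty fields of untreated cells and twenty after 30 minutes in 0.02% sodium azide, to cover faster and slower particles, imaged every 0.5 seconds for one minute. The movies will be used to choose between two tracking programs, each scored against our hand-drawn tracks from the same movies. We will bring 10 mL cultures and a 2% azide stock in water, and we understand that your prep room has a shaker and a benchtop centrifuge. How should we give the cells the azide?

A 2% stock needs a hundredfold dilution, so each 10 mL culture takes 100 µL, giving about 3 mM azide. The added water and sodium are too slight to matter osmotically, and there is no solvent effect to control for.

Azide blocks respiration, but yeast in 2% glucose make much of their ATP by fermentation, so the slowing may be modest. Azide is also a weak acid. At pH 5.8, several percent is hydrazoic acid, which crosses membranes and can acidify the cytoplasm. That could itself reduce mobility, and stress could gather some mRNPs into brighter granules.

Those effects would complicate a claim about ATP-dependent transport. Here, however, each program is scored against hand-drawn tracks from the same movies, so the reason for any slowing does not enter the score. Acidification might dim GFP somewhat, but both programs will face identical images. I see no need for deoxyglucose or a pH-clamped buffer. Moving the cells into glucose-free medium would add starvation and handling without making the comparison fairer.

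The centrifuge concentrates cells, but it also invites resuspension in fresh medium, which would wash out a reversible inhibitor. Rinsing unattached cells off the concanavalin A would do the same. Particles could then speed up over the twenty fields, which need at least twenty minutes to record. Concanavalin A itself binds the wall and should have little bearing on motion inside. The volatility of hydrazoic acid should cost little of the dose over this time, although it is a reason to cap the tubes and keep the waste away from acid and drains.

The plan is to add 100 µL of stock directly to the 10 mL culture in its growth medium, shake for 30 minutes at the growth temperature, and let the cells settle on concanavalin A. Any rinse and the final imaging medium should contain the same 0.02% azide. Look at the first treated field to confirm that the particles remain bright enough to trace by hand. I am confident that this will give a fair comparison of the programs, though less sure how much slower the particles will be.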